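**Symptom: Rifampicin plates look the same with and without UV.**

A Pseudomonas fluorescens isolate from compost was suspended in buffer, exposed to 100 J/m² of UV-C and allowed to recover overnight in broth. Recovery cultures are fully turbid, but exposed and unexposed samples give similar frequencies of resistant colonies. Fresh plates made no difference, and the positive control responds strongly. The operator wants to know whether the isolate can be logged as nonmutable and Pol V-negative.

**Likely cause:** The dose may be too high for this isolate. Mutants must survive to be counted, and a few survivors can produce a turbid culture by morning. A response of severalfold to tens of fold can be missed this way. Even isolates with multiple Pol V operons can be UV-sensitive. The control may simply be more tolerant, and repeating the same exposure repeats the bias.

**Remedy:** The essential change is to add low doses.

1. Grow several independent cultures to mid-exponential phase and divide each among 0, 2, 5, 10, 20 and 100 J/m². Match medium, density and liquid depth, since all affect shielding.
2. Plate dilutions from each suspension immediately. Survival is the exposed viable count divided by the unexposed count. Do not substitute survival of cells irradiated on agar.
3. Regrow overnight in darkness. Count resistant and total viable cells per millilitre, and divide the first by the second to obtain mutant frequency.
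4. Calculate induction at each dose as median exposed frequency divided by median unexposed frequency. Apply a rank-based test corrected for multiple comparisons.
5. Go below 2 J/m² if that dose gives the largest response or still kills heavily. If no dose kills, inspect the lamp and look for shielding.
6. Include strains with and without Pol V throughout, because modest induction can occur without this enzyme.

**What to log:** Until the retest, enter "inconclusive; lower doses not tested" and leave polymerase status blank. Afterwards, give induction with its dose and survival. Enter "not detected" only if the series stays flat and includes low doses with good survival. Assigning a response to Pol V takes genetic evidence, ideally deletion and complementation.

**Limits:** This advice rests on few strains. Killing is a probable but unproven explanation, and no safe survival threshold is known. Use the isolate's own results to adjust the range.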